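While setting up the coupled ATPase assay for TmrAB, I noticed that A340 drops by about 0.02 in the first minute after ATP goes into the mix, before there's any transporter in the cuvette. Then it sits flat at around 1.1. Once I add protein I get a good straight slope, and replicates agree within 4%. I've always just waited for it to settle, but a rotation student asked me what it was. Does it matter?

No, it doesn't matter. It's almost certainly a trace of ADP in your ATP stock. Pyruvate kinase and lactate dehydrogenase clear it, oxidising one NADH per ADP, and the trace flattens once it's gone.

In a 1 cm cuvette, a drop of 0.02 is about 3 µM ADP, or 0.1% of 3 mM ATP, which is normal. You still have roughly 175 µM NADH, and the flat baseline shows there's no appreciable background hydrolysis.

To show the student, add 10 µM ADP to a settled cuvette without TmrAB. It should fall by about 0.06 and level off again.

Keep waiting for it to settle, as you do now. If the drop ever grows severalfold, thaw a fresh ATP aliquot.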